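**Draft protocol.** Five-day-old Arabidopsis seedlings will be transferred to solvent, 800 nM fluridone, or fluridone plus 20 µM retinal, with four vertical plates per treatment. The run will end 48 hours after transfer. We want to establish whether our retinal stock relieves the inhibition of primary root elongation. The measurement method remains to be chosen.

**Comments.** The obvious choice is one number per root, which is risky if it spans regions or periods that respond differently and so water each other down. After transfer to fluridone, branching increases on old root and decreases on new root, and must be followed by zone. Retinal's rescue of elongation also has phases, fading by day three.

This run, however, measures only added length and stops at day two, within the period when rescue is seen. An ordinary endpoint measurement is appropriate.

1. Record each primary tip's starting position.
2. Scan at 48 hours and trace the length added.
3. Average by plate, and compare fluridone plus retinal with fluridone alone, using the solvent plates as the reference for normal growth.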